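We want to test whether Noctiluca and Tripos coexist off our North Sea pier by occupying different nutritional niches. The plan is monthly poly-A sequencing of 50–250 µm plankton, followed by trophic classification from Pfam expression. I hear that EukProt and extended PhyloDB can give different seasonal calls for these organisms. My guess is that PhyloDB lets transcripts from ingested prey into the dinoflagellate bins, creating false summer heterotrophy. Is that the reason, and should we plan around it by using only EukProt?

The disagreement does occur in your kind of material, for a whole season in Noctiluca and more briefly in Tripos. Its cause is unsettled. What each database puts in a bin could create an artificial switch, but your prey explanation has not been shown, and a true feeding change remains possible. Nor is EukProt a safe default. With it, dinoflagellates collectively show very few photosynthesis transcripts despite their phototrophic calls.

Plan around the disagreement itself, since a single reference could make the two niches look separate in months when the other makes them overlap.

1. Check that your species occur in both EukProt and a PhyloDB extended with local species. Bin the same assembly against each, holding all settings constant. A cutoff above 90% identity is one usable choice.
2. Reduce each profile to the classifier's selected Pfams, fill absences with zeros and transform it with the training scaler.
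3. Run the same classifier on profiles with more than 800 of those Pfams expressed, and find each month's majority call under each reference.
4. Pair the calls by species and sample, using only cases classifiable in both runs. Record agreement as stability across those two databases. Record disagreement with both labels and no verdict.
5. Set the calls beside known biology and each bin's summed expression of photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy. This catches conflicts that agreement would conceal. It cannot break ties, because the sums come from those same bins.

Use feeding measurements if you need to establish an actual change in diet. For the coexistence argument, keep both databases, and propose seasonal niche separation as a prediction only where the underlying switch appears in both and suits the pathway evidence. Leave the other months out of that argument and list them as unresolved.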